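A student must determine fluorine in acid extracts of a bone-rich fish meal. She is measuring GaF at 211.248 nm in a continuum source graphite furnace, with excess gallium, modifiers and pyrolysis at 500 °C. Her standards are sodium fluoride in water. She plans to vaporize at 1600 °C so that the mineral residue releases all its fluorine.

Question 1. What will the extra heat do?

It will increase interference. Calcium that scarcely matters at 1300 °C can depress recovery by around 20% at 1600 °C, probably by tying up fluorine as CaF. Meanwhile, phosphate's overlapping absorption intensifies and pushes readings upward. Her standards experience neither effect.

Question 2. How should she choose the temperature?

She should measure a standard and an extract across 1000–1600 °C and work slightly above the temperature of greatest signal, typically at 1300 °C. Because the bias estimates have limited support, she should also compare recovery with and without her expected calcium and phosphate levels.

Question 3. How does she obtain the concentration, and could spiking replace the cooler setting?

She dilutes to about 0.1 mg/L, spikes an equally diluted portion with 0.1 mg/L, and records integrated absorbances. The extract concentration is dilution factor × 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). This corrects lost sensitivity but still counts phosphate absorption as fluorine. She therefore needs the cooler setting, plus further dilution if structured background persists.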